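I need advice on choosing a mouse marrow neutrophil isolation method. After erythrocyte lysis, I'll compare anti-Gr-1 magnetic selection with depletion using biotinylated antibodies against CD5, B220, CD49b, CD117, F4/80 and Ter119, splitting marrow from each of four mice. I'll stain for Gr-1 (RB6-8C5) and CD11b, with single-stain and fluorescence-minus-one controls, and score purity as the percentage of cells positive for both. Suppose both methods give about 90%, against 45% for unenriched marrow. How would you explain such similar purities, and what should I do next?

RB6-8C5 binds Ly6G on neutrophils but also recognises Ly6C, so CD11b-positive inflammatory monocytes fall within your double-positive gate, along with immature granulocytes. Monocytes could make up very roughly a tenth to a quarter of that gate in unenriched marrow, enough to change which method wins.

Anti-Gr-1 selection can capture those monocytes, and you then score them with the marker that selected them. Depletion may remove some through F4/80, but marrow monocytes express it weakly, so others can remain. Both preparations could therefore read 90% with different neutrophil contents, and your staining controls would not reveal it.

Repeat the split-marrow comparison with Ly6G (1A8), CD11b, Ly6C, CD115 and a viability dye, scoring neutrophils as Ly6G-positive, Ly6C-intermediate and CD115-negative. Bound selection antibody can mask Ly6G, so confirm with cytospin differential counts.

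The matching figures show similar enrichment of Gr-1-positive myeloid cells, leaving neutrophil purity unresolved. Choose on the corrected purity and yield, and if those are close, use depletion for functional work because it leaves the neutrophils unlabelled.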